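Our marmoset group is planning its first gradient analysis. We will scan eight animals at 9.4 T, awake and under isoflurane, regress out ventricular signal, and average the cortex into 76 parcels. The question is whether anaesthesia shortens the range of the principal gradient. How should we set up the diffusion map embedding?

With so few parcels, any percentage cutoff leaves very little behind. A rule that keeps a rich description of a large dataset can strip a small one of the details that separate conditions.

The customary 10% density would leave you about eight connections per parcel, and the customary normalized angle kernel would further even out their profiles' similarities. In coarsely parcellated macaque data, this pairing can miss contraction that appears with cosine or 50–90% density, probably through lost contrast. Alpha hardly matters there. For marmosets this is only a suspicion, but the cost would be a false report that isoflurane has no effect.

You can check it directly. Choose a primary analysis beforehand, reasonably cosine at 10% with alpha 0.5, and also run normalized angle at 10%, 50% and 90%. Confirm that all graphs are connected, raising density for everyone otherwise. Then report the standardized state difference under each setting, and whether the directions agree.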